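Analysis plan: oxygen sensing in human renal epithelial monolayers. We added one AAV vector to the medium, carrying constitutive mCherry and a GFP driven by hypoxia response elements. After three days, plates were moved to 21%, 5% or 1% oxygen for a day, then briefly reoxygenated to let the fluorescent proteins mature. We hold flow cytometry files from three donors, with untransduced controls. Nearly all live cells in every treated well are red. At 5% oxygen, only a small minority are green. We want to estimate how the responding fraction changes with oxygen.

We will interpret the green fraction as reporter activation. A low positive fraction in renal cultures can be a delivery failure when the capsid suits the cells poorly, as AAV2 and AAV9 may, and that would call for a serotype comparison led by AAV6. Here, mCherry comes from the same vector genome and is present in nearly every cell. The GFP-negative cells have therefore been transduced, and the standard analysis applies.

We will gate live single cells, apply compensation and set the mCherry threshold on each donor's untransduced sample. Within the red population, we will set the GFP threshold at the 99th percentile of that donor's 21% oxygen sample and hold it fixed across conditions. The responding fraction is the number of double-positive cells divided by the number of red cells.

Replicate wells will be averaged within each donor. We will plot all three donors and report paired differences from 21% oxygen with confidence intervals. Median GFP-to-mCherry ratio will be a secondary outcome, to catch modest shifts below the threshold.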